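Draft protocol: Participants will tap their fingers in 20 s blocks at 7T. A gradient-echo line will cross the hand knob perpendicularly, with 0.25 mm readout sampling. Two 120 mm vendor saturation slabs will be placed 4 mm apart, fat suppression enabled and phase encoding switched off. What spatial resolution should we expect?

Comments: One dimension here is set entirely by where suppression ends. Suppression fades gradually, and stretching a pulse over more tissue stretches the fade too. With 120 mm slabs, expect 0.25 mm samples along a line considerably broader than 4 mm, so curving cortex will blur the layers. That gap yields 7–9 mm on some systems, whereas others get there only with overlap, for reasons not established. Amend the protocol as follows.

1. Acquire phase-encoded images with functional timing, including an unsaturated reference.
2. Reduce the gap from +4 mm or slightly above, entering overlap only while the centre retains enough signal.
3. Average about ten cross-line profiles per setting, and measure width, leakage and retained signal.
4. If the knob requires about 4 mm, don't force vendor slabs that far, since much of the line's signal will go. Program two sharp 15 mm bands, 3 mm apart, backed by two 120 mm outer bands.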